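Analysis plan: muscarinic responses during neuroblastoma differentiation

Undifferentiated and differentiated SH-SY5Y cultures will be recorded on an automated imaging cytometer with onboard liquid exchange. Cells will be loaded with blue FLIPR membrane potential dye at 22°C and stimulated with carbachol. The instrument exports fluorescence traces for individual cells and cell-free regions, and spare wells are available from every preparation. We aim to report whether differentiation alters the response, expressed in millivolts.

Each preparation will receive its own Nernst calibration. We will avoid Goldman-Hodgkin-Katz (GHK) calculations unless permeabilities have been measured in these cells, since overstated Na⁺ and Cl⁻ terms can halve the reported responses without spoiling the fit.

1. We will subtract background throughout and measure baseline fluorescence, F0, in 5 mM K⁺.

2. Calibration wells will receive 15, 30, 60 and 120 mM K⁺ in exchange for Na⁺, with dye and quencher held constant. We will wait about 30 seconds for each plateau, F.

3. Using only these steps above 10 mM, we will regress ln(F/F0) on ln(K/5) and inspect linearity. An intercept will accommodate non-Nernst behaviour near rest. The dye's apparent charge, z, is the negative of the slope.

4. Acceptance will depend chiefly on how z compares with −0.7. The calibration holds only if K⁺ dominates the potential during the steps. This cannot be presumed even for HEK cells, and differentiation may change it.
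   - Magnitudes around 0.6–0.7 will be accepted provisionally.
   - Magnitudes of at least 1 will be investigated for a compressed voltage axis and underestimated responses. Any GHK fit showing this will be redone from raw data and rechecked. Without raw data, its voltage changes will be multiplied by |z|/0.7.
   - Magnitudes well below 0.6 will not be used until verified electrically. Such cells may depolarise less than predicted, making calculated responses too large by twofold or more.

5. Accepted calibrations will convert carbachol responses through ΔV = (25.4 mV/|z|) × ln(F/F0). For exported ΔF/F0 values, we will first add 1. The constant will be scaled with absolute temperature if conditions change.

6. We will compare groups on voltage changes, making no claims about absolute potentials or single action potentials.

This approach can agree with voltage clamp to about 10%, but the evidence is narrow, and our instrument's background may alter the slope. Electrical verification will use perforated-patch voltage clamp with simultaneous fluorescence.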